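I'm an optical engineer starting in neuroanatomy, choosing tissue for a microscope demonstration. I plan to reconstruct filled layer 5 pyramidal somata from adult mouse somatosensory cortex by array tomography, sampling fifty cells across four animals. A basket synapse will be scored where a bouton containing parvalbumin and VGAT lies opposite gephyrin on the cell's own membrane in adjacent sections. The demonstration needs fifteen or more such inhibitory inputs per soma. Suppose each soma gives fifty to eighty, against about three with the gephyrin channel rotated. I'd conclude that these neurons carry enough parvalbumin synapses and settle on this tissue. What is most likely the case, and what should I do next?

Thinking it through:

Your supposed counts fit the anatomy. Parvalbumin basket cells are a major source of inhibition onto layer 5 pyramidal somata, and several tens of contacts on a cell body that large is a reasonable expectation. What matters is whether any error could turn a true count below fifteen into fifty or more.

Chance overlap is the first candidate. Rotating the gephyrin channel leaves about three, so random coincidence contributes little. That control may somewhat underestimate background, because rotation also moves gephyrin away from the soma's edge, but the underestimate would have to be more than tenfold to threaten your decision.

Next I would consider assigning a neighbour's synapse to your cell. The fill, the requirement for gephyrin on the cell's own membrane and the ultrathin sections make that a small problem, since axial resolution is set by section thickness. Parvalbumin also occurs in some excitatory axons, but requiring VGAT and gephyrin excludes those. A bouton with two postsynaptic patches could be counted twice, yet even halving your lowest count leaves twenty-five.

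Weak staining, lost sections and incomplete reconstruction would mostly hide synapses, making your estimate conservative. Fifty cells across four animals, all well over the threshold, also make an unusual cell or animal an implausible explanation. The markers cannot strictly prove that every bouton comes from a local basket cell, but your demonstration only needs parvalbumin-positive inhibitory inputs on the soma.

With those results, I would be very confident that these neurons really carry well over the fifteen inputs you need. Settle on this tissue and go ahead with the reconstruction and demonstration as planned.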